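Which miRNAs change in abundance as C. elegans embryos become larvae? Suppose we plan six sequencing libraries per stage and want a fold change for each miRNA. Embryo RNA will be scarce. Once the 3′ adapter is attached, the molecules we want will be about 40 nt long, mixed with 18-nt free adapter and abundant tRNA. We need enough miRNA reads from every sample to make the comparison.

Short nucleic acids bind SPRI beads in order of decreasing length as isopropanol rises at constant PEG. Standard bead conditions cannot resolve them, and gel extraction loses scarce material.

Fold changes depend on miRNA counts, which depend on what survives selection. At 7.5% PEG, DNA strands reach half recovery near 39% isopropanol for 58 nt and 48% for 37 nt, while 20-mers mostly stay unbound at 54.5%. It follows that an intermediate concentration removes long molecules, and a second, higher one collects product while leaving most adapter.

For 50 µl, start at 38% by adding 77 µl of beads in 20% PEG and 78 µl of isopropanol. Transfer the supernatant, add 158 µl of fresh suspension and 263 µl of isopropanol, then wash and elute those beads. A higher first cut improves purity at the expense of yield.

Expect little tRNA and miRNA profiles resembling those from gels. RNA recoveries haven't been pinned down, so check wanted and unwanted sizes separately by fluorometry at 35%, 38% and 41% in your reagents. If they separate adequately, prepare both stages with one bead setting and compare normalized counts.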